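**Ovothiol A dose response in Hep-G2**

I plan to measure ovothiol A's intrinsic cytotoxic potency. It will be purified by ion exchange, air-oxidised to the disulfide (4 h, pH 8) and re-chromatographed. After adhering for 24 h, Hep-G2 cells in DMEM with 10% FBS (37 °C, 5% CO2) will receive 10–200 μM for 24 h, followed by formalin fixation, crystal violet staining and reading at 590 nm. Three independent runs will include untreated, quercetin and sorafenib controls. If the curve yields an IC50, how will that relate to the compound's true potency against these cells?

Crystal violet stains the cells that remain attached, so the IC50 is the concentration that halves adherent biomass relative to untreated wells after 24 h. It combines cell loss with slowed growth. The material being dosed is the disulfide, the stable form that ovothiol A would tend towards in aerated medium anyway.

With a redox-active compound, it is reasonable to ask whether hydrogen peroxide formed in the medium could be doing the killing. Thiols, ascorbate and polyphenols can produce it by donating electrons to oxygen. Your ovothiol, however, has already been oxidised, and the second chromatography separates it from peroxide made during that step. To generate more, it would have to be reduced again. DMEM supplies cystine rather than cysteine and contains no ascorbate, while 10% serum contributes at most a few tens of micromolar thiol, as a rough estimate. That small supply could support only a trickle of peroxide, which Hep-G2 cells readily clear with catalase and glutathione peroxidase. Any redox cycling after reduction inside the cells is part of the compound's own action.

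The IC50 should therefore be a fair estimate of its potency against these cells under your conditions. Fit each run separately, check that quercetin and sorafenib respond as expected, and report the mean and spread as the 24 h IC50 of ovothiol A disulfide in 10% serum, stating that each mole contains two ovothiol units.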